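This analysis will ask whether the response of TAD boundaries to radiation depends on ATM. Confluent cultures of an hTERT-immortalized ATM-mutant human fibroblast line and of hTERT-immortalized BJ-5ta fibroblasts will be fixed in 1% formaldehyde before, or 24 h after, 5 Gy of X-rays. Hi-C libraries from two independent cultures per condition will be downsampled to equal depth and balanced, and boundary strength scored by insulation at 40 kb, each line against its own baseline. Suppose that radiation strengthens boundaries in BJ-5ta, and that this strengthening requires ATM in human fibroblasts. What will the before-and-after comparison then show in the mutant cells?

If strengthening requires ATM, then cells without functional ATM lack a necessary step, so I need to ask whether anything else could still move their insulation scores.

My first thought is that a mutant is not always a null. Residual kinase activity could give a partial response, but it would have to be substantial to reproduce the normal one. Most lines from classical ataxia-telangiectasia have little or no functional ATM, so I think that unlikely, and the genotype or radiation-induced CHK2 phosphorylation would confirm it. ATR and DNA-PK remain active, but their fully substituting would contradict the supposed requirement.

I also wonder about cell cycle composition, since ATM-deficient cells have a defective G1 checkpoint and insulation varies through the cycle. That would matter if a sizeable fraction of cells changed phase over the 24 hours. These cultures are confluent, however, and hTERT fibroblasts generally retain contact inhibition, so most should remain in G0/G1. Their radiosensitivity should mainly show as lost ability to proliferate, with little death within a day.

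Finally, the lines have different genetic backgrounds and may start with different boundary strengths. Comparing each with its own baseline handles that offset, and I see no reason for the mutant's boundaries to be at a ceiling already.

I therefore expect little or no strengthening in the mutant cells. Their boundaries should persist, with before-and-after differences centred near zero and comparable to the variation between cultures, while BJ-5ta shows deeper insulation minima and higher boundary strengths.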